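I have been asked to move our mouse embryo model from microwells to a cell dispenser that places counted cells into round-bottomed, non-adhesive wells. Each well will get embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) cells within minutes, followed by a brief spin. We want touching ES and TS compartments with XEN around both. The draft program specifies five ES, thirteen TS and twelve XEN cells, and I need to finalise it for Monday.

Twelve XEN cells bothers me. It sounds like insurance for a good coat, but the dispenser still brings all three types together at once, so XEN and TS will compete for the ES surface. XEN grips it harder. Ten or so could wrap the ES cluster and strand TS outside, whereas four or five should leave TS room to attach before XEN spreads over both. The cells lose mobility within about a day, so I cannot count on later repair.

I will hold ES at five and TS at thirteen, then program columns with three, five, seven, ten and twelve XEN cells. I will stain duplicate plates for all three lineages on days 1 and 3. Patchy XEN on ES at day 1 is fine, but a closed shell is a warning. On day 3 I will pick the dose that best gives both direct ES–TS contact and a coat around the pair.

Findings vary between labs, and this may not hold in our wells. The high-dose columns will let me check.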